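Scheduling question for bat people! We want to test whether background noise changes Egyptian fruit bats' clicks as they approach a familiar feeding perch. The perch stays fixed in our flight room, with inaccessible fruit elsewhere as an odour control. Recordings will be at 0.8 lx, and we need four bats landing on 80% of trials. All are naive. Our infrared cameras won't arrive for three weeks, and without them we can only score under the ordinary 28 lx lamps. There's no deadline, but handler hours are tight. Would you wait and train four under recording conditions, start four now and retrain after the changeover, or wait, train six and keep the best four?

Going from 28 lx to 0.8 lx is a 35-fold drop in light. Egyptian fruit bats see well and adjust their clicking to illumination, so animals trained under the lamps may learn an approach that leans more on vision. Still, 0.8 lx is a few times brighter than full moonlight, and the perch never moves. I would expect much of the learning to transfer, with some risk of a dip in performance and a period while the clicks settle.

That concerns a bat that already knows the perch. Would a naive one learn it as readily at 0.8 lx? Waiting saves handler hours only if it would. Better light might help a visual animal learn a strange room, yet something brighter than moonlight sounds ample for a night forager, so the light levels alone do not give the answer.

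It took an experiment to reveal the difficulty. Beginners can go through many trials at this level without reaching 80%, even though bats taught in a lit room can manage the same task after brief retraining. The evidence is slight, and learning the layout by eye is only a possible explanation. Still, weeks of fruitless sessions would cost more than a changeover, and extra bats offer little protection against a condition they all share.

I would start four now under the 28 lx lamps and train them to criterion. Once the cameras arrive, dim to 0.8 lx with the layout unchanged and retrain. Begin recording only when each bat has confirmed the transfer by scoring 80% on two days running.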